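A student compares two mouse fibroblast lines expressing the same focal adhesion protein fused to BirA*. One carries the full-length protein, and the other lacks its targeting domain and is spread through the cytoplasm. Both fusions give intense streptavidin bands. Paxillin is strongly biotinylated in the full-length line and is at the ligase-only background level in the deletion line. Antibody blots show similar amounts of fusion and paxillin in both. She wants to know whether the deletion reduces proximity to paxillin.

Question 1. Which comparison should she make first?

She should compare paxillin labeling between the two lines, against the ligase-only control. It falls from strong to background while protein amounts stay similar. Both fusions label themselves, so both enzymes are active.

Question 2. Could paxillin be nearby but unable to accept biotin well?

That explanation matters when a protein stays faint beside working ligases, sometimes even when it carries the ligase itself. One would then make it the bait and look for weak self-labeling with strong neighbor labeling. Here the full-length fusion labels paxillin strongly in the same cell type, so it clearly accepts biotin and that extra construct is unnecessary.

Question 3. What should she conclude?

The ordinary reading holds. The deletion reduces the ligase's proximity to paxillin, consistent with the fusion leaving focal adhesions. She should confirm the pattern in independent cultures and report it with the images. It does not show that the deleted domain binds paxillin directly, and the intensities provide no measurement of distance or affinity.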